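Dear colleague,

Conditions chosen for an easy target can silence a harder one. The yeast complex CORVET ties membranes together, yet looks inactive on vesicles mixed for its undemanding relative, HOPS. Given five to ten times more of one signalling lipid, in a suitable lipid background, it works. The blank result reflects the borrowed recipe.

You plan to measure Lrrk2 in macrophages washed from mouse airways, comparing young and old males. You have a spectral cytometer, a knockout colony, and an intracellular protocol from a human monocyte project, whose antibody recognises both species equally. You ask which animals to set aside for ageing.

Your assay is also inherited, and a new target that falls short of its threshold will register as nothing. Human cells are your HOPS. Mouse macrophages, at least in culture, carry only about a fifth as much LRRK2, so I suspect that wild types of both ages will match the knockouts, hiding any age effect. Airway cells could differ, so pilot them.

CORVET needs more input, whereas you probably need more antigen, which no new clone supplies. Obtain the BAC line that overexpresses normal mouse Lrrk2 from its native promoter (JAX 012466) and brings macrophages near human levels. Stain transgenics, littermates and knockouts together now. If only transgenics separate, age those alongside knockouts, subtract age-matched knockout medians, and describe the results as overexpression. For native levels, immunoblot sorted cells.

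Best wishes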